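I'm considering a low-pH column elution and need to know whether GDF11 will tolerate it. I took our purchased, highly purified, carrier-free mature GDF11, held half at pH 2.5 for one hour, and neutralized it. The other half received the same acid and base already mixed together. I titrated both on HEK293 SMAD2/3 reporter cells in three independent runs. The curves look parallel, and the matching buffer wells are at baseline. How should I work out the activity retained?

An ordinary relative potency calculation will answer this. Acid can create misleading reporter activity when a sample carries host proteins from conditioned medium, some of which may be latent growth factors. You started with highly purified mature protein without carrier, so that material is absent. Your buffer wells also show no signal from the added salts. You can use the data you have without an antagonist subtraction or a mock purification.

1. Express both titrations as nominal GDF11 concentration, allowing for the added acid and base.

2. Fit four-parameter logistic curves within each run. Check that the slopes and plateaus are compatible, then refit with those parameters shared.

3. Calculate percent activity retained as 100 × control EC50 ÷ acid-treated EC50.

4. Take the geometric mean of the three results, calculating its confidence interval on the log scale.

Compare that interval with the loss you can accept during elution. Any decrease could reflect adsorption to the tube as well as damage to the protein, so describe the result as activity recovered after the one-hour hold.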